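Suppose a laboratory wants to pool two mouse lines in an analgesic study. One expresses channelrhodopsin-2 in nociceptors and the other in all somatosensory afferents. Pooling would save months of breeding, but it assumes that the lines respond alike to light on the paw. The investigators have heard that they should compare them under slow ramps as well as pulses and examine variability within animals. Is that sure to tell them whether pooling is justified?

It is a sound way to expose a difference that pulses miss, although a match cannot guarantee that two lines will respond alike to a drug. Under 15 s ramps, NaV1.8-ChR2 mice, which express the opsin in nociceptors, withdraw early and consistently. Advillin-ChR2 mice, which express it in all afferents, withdraw much later on some trials, despite differing only modestly under pulses. For any other pair, the ramp response is unknown until measured.

Whether the divergence reflects spinal inhibition by touch afferents or unequal light sensitivity is unsettled. The comparison is useful in either case, and it proceeds as follows.

1. Acclimate each mouse and aim a mounted, programmable blue source at its stationary hind paw. A handheld fiber is far less steady. Choose peak intensity and trial spacing in a short pilot.

2. Find the 50% withdrawal threshold with five 100 ms pulses at each of five intensities. Then give three pulses at each step above threshold.

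3. Give each mouse seven 15 s ramps, ending the light at withdrawal. Time all responses automatically.

4. Plot the cumulative latency distribution for each line under each waveform. Late withdrawals appear as a long tail.

5. For each mouse and waveform, calculate median latency and the coefficient of variation, which is the standard deviation divided by the mean. Compare lines using these values, since repeated trials are not independent replicates.

The ramps and the coefficient of variation matter most here. The spread lies mostly within individual animals, and an average latency does not show it. Pooling on the strength of pulse averages could therefore combine a steady baseline with an erratic one.

The laboratory should run this comparison before dosing and budget for separate groups. If its lines behave like the established pair, ramps will give later, more variable withdrawals in the all-afferent mice, and it should then analyze drug effects separately for each line.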